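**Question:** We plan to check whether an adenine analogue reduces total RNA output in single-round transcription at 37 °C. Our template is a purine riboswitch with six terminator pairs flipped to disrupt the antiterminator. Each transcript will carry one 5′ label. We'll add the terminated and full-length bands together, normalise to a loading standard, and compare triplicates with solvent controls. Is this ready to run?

**Best answer:** The six flips made me pause, because rewriting a part that two structures share can damage both. A terminator can become leaky after as few as four flips at its loop end, even though it remains fully paired. A supposedly locked-off switch then reads as on. People testing an antiterminator therefore need to add flips singly and assay each terminator without its aptamer.

To mislead you, though, that leak must change the quantity you score. Your terminator may well leak, but a polymerase that runs through simply moves one label from the short band to the long one. Since you add the bands, and longer RNAs carry no extra label, the total is the same.

Run it as written, and compare the normalised sums with and without the analogue.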